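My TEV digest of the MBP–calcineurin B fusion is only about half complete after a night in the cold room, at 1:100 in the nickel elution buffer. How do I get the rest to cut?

Dialyse into 50 mM Tris pH 8, 150 mM NaCl and 1 mM DTT, add fresh TEV at 1:20 by mass, and give it three to four hours at room temperature, then overnight in the cold. A 1:100 ratio is light at 4 °C, and high imidazole and a lack of reductant can both slow TEV.

If it still stalls, run some over gel filtration. Uncut fusion in the void is aggregated and won't cut, so keep the cleaved protein and move on. If it is monomeric, the site is probably obstructed. Try small digests with 1 mM calcium or EGTA, since calcineurin B changes conformation with calcium, or add a few linker residues after the site.

Remove DTT and EGTA before a reverse nickel step.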